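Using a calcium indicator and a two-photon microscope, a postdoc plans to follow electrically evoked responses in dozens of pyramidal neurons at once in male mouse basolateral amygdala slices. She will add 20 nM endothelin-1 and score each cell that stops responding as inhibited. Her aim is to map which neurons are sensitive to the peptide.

Her dose could leave nothing to map. In whole-cell recordings, these neurons lose all evoked spikes at 1 nM, but only some at 200 pM. Nanomolar peptide also appears to constrict slice vessels, and any movement could shift cells out of focus. A missing signal therefore wouldn't establish inhibition.

For imaging, she should try 200 pM first, then 1 nM, watching focus and vessel width and patching a few cells to check their health. She should score nanomolar silence as inhibition only in stationary, healthy cells that respond again after stronger stimulation or washout.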